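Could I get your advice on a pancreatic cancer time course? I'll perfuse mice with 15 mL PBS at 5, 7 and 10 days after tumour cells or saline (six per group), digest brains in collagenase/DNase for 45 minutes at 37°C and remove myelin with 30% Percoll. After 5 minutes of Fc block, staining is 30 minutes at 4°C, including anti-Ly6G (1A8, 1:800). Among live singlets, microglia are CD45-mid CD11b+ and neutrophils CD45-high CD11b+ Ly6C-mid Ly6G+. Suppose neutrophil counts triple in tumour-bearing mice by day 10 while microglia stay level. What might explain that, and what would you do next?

I'd first consider whether resident cells could be entering your neutrophil gate. Microglia may outnumber neutrophils by roughly a hundredfold, so misclassifying just 2% could triple the count without noticeably lowering microglia. However, they would need to become CD45-high, Ly6C-mid and Ly6G-positive together. Activation can raise CD45, but 1A8 is highly selective, and dilute antibody after Fc block is unlikely to make microglia or macrophages as bright as neutrophils. A distinct Ly6G-bright cluster would settle this.

Nor should the antibody run out. Assuming a 0.2 mg/mL stock and 100 µL stain, you have roughly 10¹¹ molecules, against about 10⁹ sites on 10,000 neutrophils. Tripling the cells would hardly affect staining.

Blood carryover deserves a comparison too, since these tumours can cause neutrophilia. A brain holds roughly 15 µL of blood, or about 15,000 neutrophils at 1,000 per µL. Your 15 mL perfusion is around ten whole-body blood volumes, and 1% residual blood would leave only about 150 cells, or several hundred with neutrophilia. That is unlikely to explain an increase of thousands, though it would matter with very low counts. Neutrophils adhering to vessels can resist perfusion, so your count includes them along with those in retained meninges and choroid plexus.

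The likeliest explanation is a real accumulation of brain-associated neutrophils, driven by tumour-induced granulopoiesis, endothelial activation and chemokines such as CXCL1 and CXCL2. Level microglial counts fit that well, since microglia can activate without multiplying. Next I'd locate the cells, giving intravenous fluorescent anti-CD45 about three minutes before collection, taking paired blood counts, and staining sections for Ly6G, CD31 and laminin. That will separate vascular, meningeal and parenchymal cells. I'd then measure regional chemokines at days 5 and 7 and test whether CXCR2 blockade reduces accumulation relative to blood neutrophil numbers.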